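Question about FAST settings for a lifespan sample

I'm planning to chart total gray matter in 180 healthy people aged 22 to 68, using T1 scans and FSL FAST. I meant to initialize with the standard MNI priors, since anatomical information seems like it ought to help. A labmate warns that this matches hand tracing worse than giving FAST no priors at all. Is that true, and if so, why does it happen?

Best answer: Yes, it's true, for both gray and white matter. Some of the error even survives if you average those segmentations to make your own priors.

As for why, priors of the wrong age do cost accuracy when they stay on in the final classification, but age is unlikely to be the whole story. The rest could come from bias in the maps, from how they get registered, or from a different idea of what counts as each tissue.

Here is what works:

1. Segment every skull-stripped, bias-corrected scan with no priors, saving the partial volume maps.
2. Sort people by decade, and build a template for each group by repeated nonlinear registration and averaging.
3. Warp the maps to that template and average them by tissue.
4. Register the matching averages to each person and rerun FAST with `-A` for the maps, `-a` for the transform and `-P`.

Don't drop `-P`, as age matching has no clear payoff at initialization alone. Gray matter will beat a no-prior run, though white matter won't clearly improve. Since you're charting gray matter, use both passes.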